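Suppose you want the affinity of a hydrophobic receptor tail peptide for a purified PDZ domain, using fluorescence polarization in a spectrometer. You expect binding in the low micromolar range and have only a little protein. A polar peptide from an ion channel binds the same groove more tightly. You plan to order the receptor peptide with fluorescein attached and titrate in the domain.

**1. Why might this plan fall short?**
A weak tracer stays mostly unbound unless you use much more protein. Practical experience also shows that labeling can make a soluble peptide insoluble.

**2. If the conjugate is unusable, how can you still get the affinity?**
Label the channel peptide and leave the receptor peptide unlabeled. They compete for one groove, so displacement lowers polarization. Check that the new tracer stays dissolved, then titrate 0 to 4 µM domain into 0.1 µM tracer to measure its dissociation constant. If that is near 0.4 µM, mix 0.1 µM tracer with 0.4 µM domain and add 0 to 40 µM receptor peptide.

**3. When should you accept the result?**
This substitution is established for the yeast peptides Mif2 and Ame1 on Mtw1-Nnf1, so your pair needs its own validation. Require a sigmoidal fall with the receptor peptide and none with a nonbinding peptide. If both hold, fit a competition model, report an approximate, indirect affinity, and keep the receptor peptide as your positive control.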